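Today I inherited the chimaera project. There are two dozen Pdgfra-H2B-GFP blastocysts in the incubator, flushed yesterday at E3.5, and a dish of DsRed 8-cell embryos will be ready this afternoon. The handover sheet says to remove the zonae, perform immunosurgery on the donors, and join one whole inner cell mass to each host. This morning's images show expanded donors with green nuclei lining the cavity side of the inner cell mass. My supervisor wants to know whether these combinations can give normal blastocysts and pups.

Those green nuclei tell me the primitive endoderm has already sorted into a sheet, so each isolate will have two different sides. My instinct is to offer the bare epiblast to the host so that the cells mix easily, but that would be the wrong way round. Endoderm pointing outward remains at the surface and leaves a gap in the trophectoderm, which these donors are too old to supply. The embryo may still implant, but it fails before birth. **The green side has to go against the red blastomeres.**

The suggested reason is that blastomeres can wrap around endoderm while they are young, but cannot spread over it once they become polarised trophectoderm. That has not been proved, though it helps me remember the direction.

After immunosurgery, I will work at the fluorescence stereomicroscope and locate the green sheet on each isolate. I will move one isolate and one zona-free host into M2 plus phytohaemagglutinin at 300 µg/ml. They must stay apart at first, because an accidental touch could glue them together wrongly. Watching the fluorescence, I will roll the sheet round to face the host and nudge until it holds.

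Next I will rinse the pair in M2 and give it its own well of KSOM under oil. I will look once more there, since a loose isolate could turn and reattach.

Today's batch will be my pilot. At 48 hours I will look for green cells on the outside, which mark a failure, and stain for CDX2 to see whether trophectoderm surrounds all the donor cells. Counting cavities would tell me little, because backward pairs cavitate too. If enclosure is complete, I will send the next batch into the oviducts of day-one pseudopregnant females after about 24 hours of culture, and count pups as the final readout.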